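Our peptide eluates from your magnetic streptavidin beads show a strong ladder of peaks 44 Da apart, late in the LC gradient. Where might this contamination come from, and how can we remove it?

A 44 Da ladder indicates polyethylene glycol chains, and late elution points to a detergent such as Tween 20, Triton X-100 or NP-40. The likeliest source is carryover from your lysis or wash buffers, followed by detergent in the bead storage buffer, then contaminated plastics or solvents.

To locate it, run a solvent blank, your elution buffer incubated in an empty tube, an eluate from beads alone, and a full mock pulldown without protein, in that order. The first to show the ladder identifies the source. If all four are clean, look at your lysate preparation.

For the next pulldown:

1. Wash the beads three times with 1 mL of detergent-free PBS before use to remove the storage buffer.

2. After binding and any detergent washes, wash three times with PBS and three times with 50 mM ammonium bicarbonate. Beads can collect more slowly without detergent, so allow extra time on the magnet.

3. Move the beads to a fresh tube at the first and last detergent-free washes, because detergent clings to the walls and comes off during elution.

4. If you capture biotinylated peptides, add two washes with 10 to 20% acetonitrile before eluting.

5. Use fresh LC-MS grade solvents, glassware that has never been washed with detergent, and non-autoclaved polypropylene tubes. Keep concentrated acids in glass.

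If the ladder persists, replace the detergent with sodium deoxycholate, where compatible with your assay. Any residue can be removed by acidifying the digest and spinning out the precipitate.

Your existing eluates may be recoverable by strong cation exchange. Load at pH below 3 in low salt, wash with acidified acetonitrile, elute with 5% ammonium hydroxide in 50% acetonitrile, and dry. SP2 cleanup on carboxylate beads also works, whereas C18 retains these detergents along with the peptides. Try one aliquot first, and flush the column until blanks are clean.

If only adding beads produces the ladder despite prewashing, please send us the lot number and spectra.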